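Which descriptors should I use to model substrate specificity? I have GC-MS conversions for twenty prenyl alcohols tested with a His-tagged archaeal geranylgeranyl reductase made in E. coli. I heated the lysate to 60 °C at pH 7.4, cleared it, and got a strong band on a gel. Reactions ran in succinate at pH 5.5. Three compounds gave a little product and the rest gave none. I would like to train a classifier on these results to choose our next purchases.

Your gel shows the protein at pH 7.4, but your reactions ran at pH 5.5. After heat enrichment, this kind of reductase can largely precipitate on acidification, so your seventeen negatives may include good substrates. A classifier would learn those errors whichever descriptors you chose.

The evidence is slim and the mechanism unknown, so check your own material. Hold an aliquot at reaction pH, concentration and temperature for the full incubation, spin it, and run supernatant and pellet on SDS-PAGE.

For the training data, I would repeat the panel with unheated enzyme. Bind clarified lysate to cobalt resin, wash with neutral buffer, and elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting at pH 5.5 reduces recovery, and imidazole can interfere with derivatization. Acidify only as you assemble reactions, using 100 mM succinate at pH 5.5, and measure the resulting pH because the eluate also buffers.

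Once the new batch passes the spin test and converts a known substrate, rescreen all twenty. Choose descriptors after you have those labels.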